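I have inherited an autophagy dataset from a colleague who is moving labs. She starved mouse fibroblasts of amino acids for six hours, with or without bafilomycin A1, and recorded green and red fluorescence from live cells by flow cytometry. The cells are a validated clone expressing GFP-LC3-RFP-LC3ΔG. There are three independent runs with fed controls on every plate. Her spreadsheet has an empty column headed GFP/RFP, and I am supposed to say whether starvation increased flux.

These two signals come from one protein that ATG4 cuts into equal amounts of GFP-LC3 and RFP-LC3ΔG. The green half can be attached to autophagosome membranes and carried to lysosomes. The red half lacks the glycine needed for attachment and stays in the cytosol.

Could dividing hide anything? It can with tandem mCherry-GFP-LC3, where red travels into the lysosome with green and is degraded there. Both colours may then fall within hours, and I would score each loss separately against a line lacking the LC3 portion. In this clone, though, the red protein is not targeted to autophagosomes, so that reason for distrusting the denominator is absent.

I will fill in her column as intended. After gating live singlets, I will take each well's median per-cell GFP/RFP and divide by the fed value on that plate. A reproducible decrease that bafilomycin largely prevents will support increased flux.

Experience with these reporters varies between labs, so I will glance at red intensity alone during routine quality control.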